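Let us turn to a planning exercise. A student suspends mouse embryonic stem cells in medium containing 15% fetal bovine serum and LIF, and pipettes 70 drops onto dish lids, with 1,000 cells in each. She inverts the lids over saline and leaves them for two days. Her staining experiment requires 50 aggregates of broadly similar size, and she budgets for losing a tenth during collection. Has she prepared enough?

She has. Before multiplying, we always ask which medium and which vessel were used. Had these drops contained serum-free N2B27, we would expect several aggregates of differing sizes in each, and counting drops would underestimate her yield. Her cells, however, are in serum with LIF, where a hanging drop ordinarily produces a single aggregate. The familiar arithmetic therefore applies: 70 drops times 0.9 gives about 63 collected aggregates, each founded by roughly 1,000 cells. She can harvest as planned, with about a dozen to spare.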